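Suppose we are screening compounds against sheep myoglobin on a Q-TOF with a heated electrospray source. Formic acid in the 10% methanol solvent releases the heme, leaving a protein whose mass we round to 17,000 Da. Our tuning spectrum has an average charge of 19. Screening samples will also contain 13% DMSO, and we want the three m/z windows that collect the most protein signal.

An ion carrying z protons has mass M + 1.007z, so it appears at m/z = M/z + 1.007, with M excluding the heme.

Electrospray spreads the signal over charges. Write each intensity as I(z) = T × p(z,c), where T is total signal and p is the fraction at charge z for DMSO concentration c. Average charge is then Σzp = Σ(zI)/ΣI.

Three windows centred on k collect T × [p(k−1,c) + p(k,c) + p(k+1,c)]. The best k therefore depends on c, and tuning only found it for c = 0. Collected signal can drop even while T stays constant.

Low volatility suggests that DMSO should raise k, yet moderate levels can lower it, possibly by compacting the acid-unfolded chain. An empirical factor of 0.85–0.9 for 10–15% DMSO gives an average near 16–17. Provisional states 16+, 17+ and 18+ lie at 1063.5, 1001.0 and 945.5.

That factor does not hold in all labs. Measure the complete envelope in 13% DMSO with the final source settings, choose k to maximise the sum, and confirm that the tallest peak is included.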